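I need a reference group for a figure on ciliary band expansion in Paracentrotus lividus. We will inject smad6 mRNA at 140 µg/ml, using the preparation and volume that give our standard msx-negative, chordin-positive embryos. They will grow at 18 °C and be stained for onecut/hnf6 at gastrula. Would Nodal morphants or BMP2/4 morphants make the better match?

Many people would worry about the normally broad early expression of onecut/hnf6, but scoring at gastrula avoids that. The subtler issue is equating an inhibitor with the loss of one pathway. If it also reaches a related pathway controlling the same trait, the single knockdown predicts the wrong phenotype.

Smad6 does this when sufficiently abundant. Above about 220 µg/ml in your species, it suppresses Nodal targets, probably because Nodal and BMP use similar Smads, and band identity spreads over ventral as well as dorsal ectoderm.

Your 140 µg/ml lies within the selective range, below about 180. More decisively, your preparation and volume preserve chordin, a direct Nodal target, while removing the BMP target msx.

Use the BMP2/4 morphants and proceed as planned. Fix both groups at the same stage, and expect onecut/hnf6 to extend dorsally in each, leaving the ventral territory clear.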